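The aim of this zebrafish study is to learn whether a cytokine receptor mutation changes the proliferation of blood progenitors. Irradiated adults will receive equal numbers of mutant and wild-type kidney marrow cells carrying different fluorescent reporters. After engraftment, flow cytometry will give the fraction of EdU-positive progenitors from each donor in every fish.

Competition for niches may change wild-type proliferation, so even a control-corrected gap within fish could mostly reflect the wild-type cells. Equally many fish will therefore receive wild-type sibling marrow with the same reference marrow under matched conditions. We will estimate two differences in EdU-positive fraction, with confidence intervals across fish: mutant minus sibling, and reference beside mutant minus reference beside sibling. Only the first describes the mutant's change under competition. Because evidence for reference shifts comes from one mouse B cell receptor, we will check any shift across independent transplants.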